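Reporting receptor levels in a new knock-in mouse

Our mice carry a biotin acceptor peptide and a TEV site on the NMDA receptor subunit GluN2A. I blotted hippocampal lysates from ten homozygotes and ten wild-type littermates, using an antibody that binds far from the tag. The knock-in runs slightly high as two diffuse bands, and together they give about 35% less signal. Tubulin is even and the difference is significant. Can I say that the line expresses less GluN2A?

Best answer: Not yet. A small tag can spread a band and make normal levels look significantly lower, even with a distant epitope. Prepare lysates without SDS, heat or cysteine-alkylating inhibitors, and incubate each, wild types included, with and without TEV. Digest until the tag signal is gone and one band runs near wild type. Blot all four conditions together, then divide mean normalized knock-in signal by the wild-type mean in the cleaved samples. Recovery to about one indicates a detection artifact, while a persistently low ratio suggests real loss.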